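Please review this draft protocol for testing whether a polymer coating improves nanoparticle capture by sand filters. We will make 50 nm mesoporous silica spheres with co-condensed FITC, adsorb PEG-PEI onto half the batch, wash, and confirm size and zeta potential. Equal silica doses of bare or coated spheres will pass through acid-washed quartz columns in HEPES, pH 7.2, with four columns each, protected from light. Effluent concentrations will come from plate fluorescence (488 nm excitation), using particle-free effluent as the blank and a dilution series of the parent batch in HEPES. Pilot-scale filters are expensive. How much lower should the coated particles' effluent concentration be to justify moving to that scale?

Any threshold depends on a given fluorescence meaning the same amount of silica in both arms, so that needs settling first. Several possible distortions are already covered. Light protection limits bleaching, the effluent blank accounts for background from the quartz, and your size measurements should reveal aggregation caused by coating. Washing removes most of the free polymer that could otherwise coat the sand, and HEPES keeps the bulk pH equal.

The bound polymer is harder to dismiss. Fluorescein's brightness depends on its protonation state, and at pH 7.2 it is close enough to its transition to respond to local charge. Negatively charged silica concentrates protons near the dye, whereas cationic PEI tends to exclude them, even in buffer. Amines close to the dye can also quench it, and coating and washing may remove some labelled silica. Because the spheres are porous, much of the dye is exposed to these changes. The net effect could go either way, and neither size nor zeta potential would measure it.

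Your standards come from the uncoated parent batch, so any brightness change would be read as a concentration change. If coating dimmed the spheres by 30%, for example, identical breakthrough would look like 30% less material in the effluent, reproducibly across all four columns. Brightening could instead conceal a benefit. Better capture of cationic particles by negative quartz is plausible, which would make an exaggerated result easy to believe.

As drafted, the protocol risks committing you to a pilot on an optical artefact, and I would not set a threshold on its readings. Calibrate each arm against a dilution series of its own influent, prepared in particle-free effluent and held for the same time as the samples. Then compare the fractions passing through, and scale up only if the lower confidence limit on that improvement is enough to repay the cost of coating.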